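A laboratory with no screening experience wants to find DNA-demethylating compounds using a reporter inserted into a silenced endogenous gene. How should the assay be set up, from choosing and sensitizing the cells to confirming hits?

I would knock NanoLuc into a gene silenced by promoter methylation, partly disable DNMT1, and pilot a small library with help from a screening core.

1. Choose a robust line and locus, such as HCT116 and SFRP1. Confirm dense methylation and induction by decitabine. Borrowing an existing reporter line can save months.

2. Insert the reporter by CRISPR, then check that clones are correctly targeted and still methylated. GFP is better if you have imaging and want single-cell responses.

3. Sensitize with partial DNMT1 knockdown or a hypomorphic allele, keeping clones with low background. A barely inducing decitabine dose is a simpler alternative. Freeze plenty of early vials.

4. Start with 500 to 1,000 cells per well in white 384-well plates. Treat the next day at 5 to 10 µM for 72 to 96 hours, since demethylation needs division.

5. Include matched DMSO (about 0.1%) and 0.5 to 1 µM decitabine on every plate, and measure viability. Aim for Z' above 0.5 on three separate days before piloting 1,000 to 2,000 compounds in duplicate.

6. Retest wells exceeding three robust standard deviations above DMSO, using fresh powder in dose response, and confirm endogenous transcripts by qPCR in sensitized and parental cells, expecting less induction in the latter.

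7. Establish demethylation by bisulfite pyrosequencing of the promoter and LINE-1. In cells with truncated DNMT1, EZH2, EED or class I HDAC inhibitors alone can activate a reporter that stays methylated, possibly because the remaining DNMT1 recruits repressors poorly. Check your line with 1 µM tazemetostat and, separately, 300 nM mocetinostat for 72 hours. If such hits dominate, consider a counterscreen in UHRF1-hypomorphic cells, which tend to respond less to them.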